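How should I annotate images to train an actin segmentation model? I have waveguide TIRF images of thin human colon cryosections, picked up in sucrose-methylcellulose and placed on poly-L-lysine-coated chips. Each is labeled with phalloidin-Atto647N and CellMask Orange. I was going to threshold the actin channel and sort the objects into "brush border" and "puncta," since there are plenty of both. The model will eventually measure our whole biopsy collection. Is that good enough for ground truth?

Make new sections before you train, because many of those puncta may not be tissue actin. Using phalloidin together with CellMask leaves dense specks of actin label on waveguides. They sit where the excitation is strongest, so your threshold will select them and your model will learn them as biology. It is tempting to blame sticky Atto647N, but the Atto565 version is affected too, and phalloidin by itself doesn't leave them.

Here is how to prepare both the training set and the collection.

1. Cut neighboring sections onto two chips, one for actin and one for membranes. Never let them share a bath. This matters most.
2. Clear the pickup solution with PBS at 37 °C, three times for 10 minutes. Revisit this first if labeling is uneven.
3. Incubate for 15 minutes at room temperature with either phalloidin (about 1:100) or CellMask (1:2,000) in PBS, followed by two 5-minute washes.
4. Counterstain both with 1:500 Sytox Green for 10 minutes so you can find corresponding areas. Wash twice and mount.
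5. Expect the membrane chip to glow, because CellMask binds it, as do DiI and DiO. Run light through the waveguide until the glow outside the tissue settles. The tissue signal then generally holds for over five minutes.
6. Annotate the actin images once you have seen sensible brush borders and clean bare waveguide.

Don't feed the two sections to the model as pixel-aligned channels, since they only correspond at the level of tissue structure. Your old brush borders are still interpretable, but flag the scattered puncta as likely staining artifacts and exclude them.

Support for all this is limited and qualitative, and neither blocking nor reversing the staining order is a proven fix. Check it by imaging phalloidin alone beside your current recipe without changing any settings. A blank chip with both dyes won't tell you whether the pairing is responsible. If the specks survive without CellMask, investigate something else.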